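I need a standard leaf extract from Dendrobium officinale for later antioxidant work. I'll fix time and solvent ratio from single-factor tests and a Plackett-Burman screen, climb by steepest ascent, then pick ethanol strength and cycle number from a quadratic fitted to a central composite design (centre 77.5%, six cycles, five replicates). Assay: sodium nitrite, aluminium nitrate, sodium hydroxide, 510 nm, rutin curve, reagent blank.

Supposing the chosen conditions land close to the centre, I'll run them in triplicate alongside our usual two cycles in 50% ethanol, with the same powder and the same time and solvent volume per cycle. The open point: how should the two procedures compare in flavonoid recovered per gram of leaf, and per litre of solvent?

Each fresh portion of solvent removes part of the remaining flavonoid, so successive cycles add progressively less. Could the quadratic have invented the optimum? It might misplace the exact peak, but conditions near the replicated centre are well supported by measurements, and the triplicate comparison measures yield independently of the model.

About six cycles near 77.5% ethanol should therefore recover more flavonoid per gram of leaf, expressed as rutin equivalents. They also use three times the solvent, so matching the usual procedure per litre would require tripling the yield, which is unlikely. I expect the optimised procedure to win per gram and the two-cycle procedure to win per litre.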